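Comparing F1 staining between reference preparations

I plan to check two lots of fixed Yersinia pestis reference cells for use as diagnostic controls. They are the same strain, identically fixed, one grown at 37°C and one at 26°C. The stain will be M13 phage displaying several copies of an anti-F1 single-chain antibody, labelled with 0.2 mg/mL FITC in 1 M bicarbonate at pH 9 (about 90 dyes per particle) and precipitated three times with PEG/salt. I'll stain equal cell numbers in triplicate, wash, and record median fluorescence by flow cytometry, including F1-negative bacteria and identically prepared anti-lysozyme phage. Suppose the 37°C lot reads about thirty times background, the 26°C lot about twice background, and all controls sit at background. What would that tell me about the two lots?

The obvious reading is that the 37°C lot carries abundant surface F1 and the 26°C lot very little. That fits the biology, since F1 capsule production is strongly induced at mammalian body temperature and largely off at 26°C.

The labelling deserves a moment's thought. FITC reacts with amines, so it could modify a lysine in the antibody's binding site or make the particles sticky. However, about 90 dyes on a particle with roughly 2,700 major coat proteins is light labelling, and most will sit on the coat. A thirtyfold signal shows that ample binding activity survives. Stickiness or leftover free dye would have raised the signal from the F1-negative bacteria or the identically labelled anti-lysozyme phage, and both are at background. The same reagent also stains both lots, so some loss of activity could dim the signals but could not create the gap between them.

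The straightforward reading holds. With strain, fixation and cell number matched, the lots differ in surface F1 as expected from their growth temperatures. The 37°C lot is suitable as your F1-positive diagnostic control. The 26°C lot is unsuitable for that role, but can serve as a low-expression reference. If its twofold signal is consistent across triplicates, it suggests a little residual F1, so keep the F1-negative bacteria as your true negative. Report the difference as about fifteenfold in median fluorescence, which is a comparison of staining and not an exact ratio of F1 molecules per cell.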